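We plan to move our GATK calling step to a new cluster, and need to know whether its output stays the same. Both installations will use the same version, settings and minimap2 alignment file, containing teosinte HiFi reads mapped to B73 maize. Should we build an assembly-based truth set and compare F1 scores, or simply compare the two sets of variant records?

A divergent sample with every mismatch eligible to become a variant would normally give me pause. When observations are so numerous, a small misassigned fraction can produce a flood of apparent novelties. Here, reads from teosinte sequence missing in B73 may well land confidently on related repeats, even within trusted regions, and create false SNVs. For a question about accuracy, that could matter more than ploidy, and switching to Winnowmap2 would probably lower F1.

But you are asking only whether two installations agree, and both receive the same alignments. Every misplaced read is misplaced identically for each, so it can't explain a difference between them. Compare the records directly, ignoring headers that hold dates and paths. If positions, alleles, genotypes and filter results match, you have your answer without a truth set.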